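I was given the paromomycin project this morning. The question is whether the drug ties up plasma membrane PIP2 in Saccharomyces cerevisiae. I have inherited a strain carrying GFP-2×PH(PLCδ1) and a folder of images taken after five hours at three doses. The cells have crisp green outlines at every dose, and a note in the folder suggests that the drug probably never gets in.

I can't blame uptake yet. Neomycin can disturb PIP2 signaling while leaving these outlines intact, probably because the probe wins the competition for lipid. That is only one precedent, but I can test it here by making PIP2 scarcer.

I need a moderate PIP2 consumer, so I'll use galactose-inducible myristoylated PI3K p110α alongside its kinase-dead version. The CAAX form would leave almost nothing to displace. I'll also avoid kanMX strains because of aminoglycoside resistance.

Raffinose cultures will get 2% galactose for five hours, with or without paromomycin. My checkpoint is intermediate labeling with the active enzyme alone, and I'll retune induction if I miss it. Then I'll count outlined cells, over 100 per group in at least three experiments. Sequestration predicts that the drug removes more percentage points in the active strain.

I also want an answer without GFP. On shared galactose plates, a tolerated dose should inhibit cells making the otherwise harmless soluble p110α more than kinase-dead cells. Even if both tests agree, I'll need total PIP2 to exclude depletion.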